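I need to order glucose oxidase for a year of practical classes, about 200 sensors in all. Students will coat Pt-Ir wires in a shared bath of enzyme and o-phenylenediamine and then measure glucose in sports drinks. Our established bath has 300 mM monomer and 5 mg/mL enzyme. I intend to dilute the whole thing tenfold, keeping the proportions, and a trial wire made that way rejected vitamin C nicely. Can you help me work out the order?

Hold the monomer at 300 mM and reduce only the enzyme, to 1 mg/mL, before you calculate anything. Keeping the proportions does not preserve enzyme loading, which can depend heavily on the absolute monomer concentration. Your diluted bath could leave students with a small fraction of the usual glucose signal. The vitamin C test cannot warn you, because even films with hardly any active enzyme seal well.

Other groups have not all seen the same trend, so run a pilot before buying. Coat several wires each from the established bath, the reduced-enzyme bath and your tenfold dilution, using +0.7 V versus saturated calomel for 15 minutes. Compare their glucose calibration slopes, and then their ascorbate-to-glucose current ratios at the concentrations students will measure.

If 1 mg/mL holds up, as I expect, the order in milligrams equals the bath volume in milliliters times the number of fresh baths, plus spares. Forty 5 mL baths would need 200 mg instead of a gram. Plan on freshly made sensors, since long-term stability is uncertain.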